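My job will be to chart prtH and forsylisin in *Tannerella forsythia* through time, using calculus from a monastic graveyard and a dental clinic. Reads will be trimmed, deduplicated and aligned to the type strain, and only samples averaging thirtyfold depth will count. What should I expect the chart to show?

Genes dropping out through shallow sequencing shouldn't trouble me at that depth. But alignment chooses my subjects for me, and may choose differently in each period. A trend then bends toward whichever members are favoured. I remember that trimming a replication origin can boost its apparent activity simply by moving the assayed spot up the peak.

My assayed spot is a species. Ancient calculus frequently contains *Candidatus* Tannerella abscondita, a sister that aligns to *T. forsythia* and lacks both genes. So I expect an apparent rise toward the present, inviting a false story of acquired virulence. Real *T. forsythia* carries them in both eras.

Before drawing anything, I'll assemble each sample, cluster the genomes with the rest of the genus at 95% average nucleotide identity, and check the clades. References come next, then one chart per species, with absences checked in the reads. A rise due to species mixing should disappear.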